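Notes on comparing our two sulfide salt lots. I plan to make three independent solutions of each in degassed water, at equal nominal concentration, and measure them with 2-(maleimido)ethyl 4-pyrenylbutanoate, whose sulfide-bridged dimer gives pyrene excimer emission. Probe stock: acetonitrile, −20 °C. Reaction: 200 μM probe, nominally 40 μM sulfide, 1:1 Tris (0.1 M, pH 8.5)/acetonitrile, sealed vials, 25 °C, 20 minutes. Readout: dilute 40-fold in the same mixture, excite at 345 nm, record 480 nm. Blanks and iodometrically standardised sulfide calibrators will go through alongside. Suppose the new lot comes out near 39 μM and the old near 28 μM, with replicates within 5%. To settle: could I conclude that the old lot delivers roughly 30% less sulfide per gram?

The obvious reading is that 28/39 is about 0.72, so the old lot delivers about 28% less sulfide, a gap well beyond the replicate scatter.

Hydrolysis at pH 8.5 could in principle lower the signal by opening the maleimide or cutting the ester that tethers each pyrene. However, the stock is kept cold in acetonitrile, and the reaction lasts only 20 minutes in half-organic solvent. Ester cleavage should be negligible on that timescale, and sulfide addition is much faster than maleimide hydrolysis. Capturing 40 μM sulfide takes only 80 μM of the 200 μM probe, leaving ample reserve. Any small loss would also be shared by both lots and the calibrators, so it could not single out the old lot. The new lot reading close to nominal fits with this.

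The straightforward reading holds. Provided both were weighed using the same formula weight, the old lot delivers roughly 30% less sulfide per gram, and I would need about 1.4 times as much of it to match the new one.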